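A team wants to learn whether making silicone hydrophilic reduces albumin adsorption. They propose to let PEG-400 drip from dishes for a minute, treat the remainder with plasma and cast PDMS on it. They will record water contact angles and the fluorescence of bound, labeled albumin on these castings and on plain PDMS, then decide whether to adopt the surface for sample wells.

**1. How could this plan mislead them about albumin?**

Both sets of samples could be hydrophobic. A short drip that leaves more than about 50 μm of PEG produces an incomplete skin and a casting near 115°. Similar fluorescence would then reveal nothing about the effect of wettability.

**2. How should they make the hydrophilic set?**

They should drain activated, preweighed dishes for 60 minutes under vacuum, openings downward at about 35°, and longer if over 3.4 mg/cm² (30 μm) remains. Next they apply 50 W argon for 10 minutes, about 200 nm of ethylene plasma polymer, and argon for another 15. Casting on the closed, matte skin gives angles around 20° or lower.

**3. Why does draining help, and does the reason alter the plan?**

The effect is established, but its cause is not. Wrinkles in the skin might gain support by touching the dish floor. Alternatively, the vacuum might extract gas or water that disrupts the skin. The procedure serves in either case, so they should follow it and confirm low angles before adding albumin.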